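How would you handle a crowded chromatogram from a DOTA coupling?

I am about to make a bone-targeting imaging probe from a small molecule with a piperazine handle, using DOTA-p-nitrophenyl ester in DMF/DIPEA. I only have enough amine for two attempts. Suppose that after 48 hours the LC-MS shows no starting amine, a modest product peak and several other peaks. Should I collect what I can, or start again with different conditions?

Most people would collect the modest peak and try another reagent next time. That can waste useful material, because some of those other peaks may be your conjugate with additional p-nitrophenyl groups attached. Look 121.02, 242.04 and 363.06 above the product's neutral mass. Matches there mean that more amine has coupled than the product peak suggests.

In sulfonated biaryl PD-L1 ligands, stirring the crude DMF/DIPEA solution at 70 °C for 3 hours gets rid of these adducts, most probably by converting them into the wanted compound. It is a usable procedure, although it is not proven to yield more than going directly to the column.

Your probe falls outside that family, so if you find the masses, spend two tiny aliquots on a check. Spike both with internal standard, give one the heat treatment and leave the other at room temperature for the same time. A greater product increase in the heated vial is your signal to heat the rest before concentrating or acidifying it. Otherwise, purify it unheated. Work through this batch before spending your remaining amine.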